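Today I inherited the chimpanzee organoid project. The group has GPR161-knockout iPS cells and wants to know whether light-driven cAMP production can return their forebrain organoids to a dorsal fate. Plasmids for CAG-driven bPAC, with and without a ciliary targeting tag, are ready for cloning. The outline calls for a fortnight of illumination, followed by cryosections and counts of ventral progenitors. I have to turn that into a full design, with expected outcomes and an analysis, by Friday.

The usual design uses the untagged cyclase as a negative control, which assumes that cytosolic cAMP leaves Hedgehog alone. That idea comes from zebrafish and cultured cells. In human GPR161-null forebrain organoids, prolonged cAMP elevation dorsalises whether it comes from ciliary bPAC, cytosolic bPAC or forskolin. If both my lines responded, comparing them only with each other would hide the rescue. The human evidence is thin, and I must check that it carries over to chimpanzee.

First, and most importantly, I will list both illuminated lines as active treatments. I expect the most ventral cells in the parent, lit or dark, similar or somewhat fewer in the dark bPAC lines, and the fewest in both lit lines. Any ventral material we need will come from the parent.

Second, I will pilot continuous 500 nM forskolin. If it rescues, I will plan on the cytosolic enzyme rescuing too.

Third, I will use bPAC(F198Y), since the wild type leaks enough to partly dorsalise without light. I will handle cultures under 660 nm light and compare each dark line with the parent.

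Fourth, I will start with 100 ms pulses at 470 nm every two minutes, because 500 ms pulses can harm viability. The parent gets illuminated too.

Fifth, I will calculate D, the ventral fraction in darkness minus that in light, for each construct. The construct-by-light interaction, D(ciliary) minus D(cytosolic), with its confidence interval, tests location. Ciliary rescue alone shows only sufficiency, and a nonsignificant interaction does not prove equal potency. To seek specificity, I will lower light or expression and measure cAMP in both compartments.

Finally, I will stain siblings before committing samples. I will score PAX6 separately from NKX2.1 and NKX2.2, since they need not move reciprocally, and add FOXA2 and GSX2 to distinguish hypothalamus-like from ganglionic eminence-like tissue.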